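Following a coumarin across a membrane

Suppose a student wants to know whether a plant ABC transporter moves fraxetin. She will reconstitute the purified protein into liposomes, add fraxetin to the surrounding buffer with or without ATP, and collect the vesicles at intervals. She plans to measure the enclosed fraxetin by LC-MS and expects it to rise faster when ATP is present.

The first consideration in such an assay is whether the substrate can turn into something else. Living tobacco cells attach sugars to fraxetin and store the products. There, a line overexpressing an exporter can hold more free fraxetin than controls while holding less in total, so conjugates must be counted too.

This student's preparation consists of purified transporter, lipid and buffer. It has no enzymes to make or hydrolyse glycosides, and a change in enclosed fraxetin therefore reflects movement across the membrane. Searching for conjugates would add nothing.

She should separate and wash the vesicles quickly at each time point, extract them, and read fraxetin against a standard curve. Protein-free liposomes give the background from binding and passive entry. Subtracting the initial rate without ATP from the rate with ATP gives the ATP-dependent component. Because external ATP reaches transporters whose cytosolic side faces the buffer, pumping into the vesicle corresponds to export from the cytosol.

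She can proceed with the parent measurement and read accumulation that requires both protein and ATP as transport.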